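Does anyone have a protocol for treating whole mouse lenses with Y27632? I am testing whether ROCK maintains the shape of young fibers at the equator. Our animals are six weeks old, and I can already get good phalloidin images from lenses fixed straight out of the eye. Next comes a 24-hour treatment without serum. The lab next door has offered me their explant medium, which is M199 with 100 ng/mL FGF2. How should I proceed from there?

Make your own medium with **1 ng/mL FGF2**. This is the choice that matters most. Your neighbors need a hundred times more because they are turning epithelial cells into fibers. In a whole lens, as little as 5–25 ng/mL pushes basal protrusions below normal and packs the tips more closely, which could conceal a response to Y27632. Do include some, though, or the hexagonal pattern will deform.

1. Supplement M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. To each 10 mL, add 10 µL of 1 µg/mL FGF2 made in PBS with 0.1% BSA.
2. Try Y27632 at 50 µM, and confirm that this is below the toxic level in your medium. Expect abnormal fibers at 100 µM. If you follow up with (S)-nitro-blebbistatin, start at 40 µM, as even 50 µM is too much.
3. Give controls the same medium and matched solvent. If you use DMSO, 0.2% is tolerated.
4. Incubate for 24 hours at 37°C in 5% CO₂.
5. Fix these lenses, and some newly dissected ones, in 10% neutral buffered formalin for three hours to overnight.
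6. Leave them overnight at room temperature in phalloidin and Hoechst, diluted in PBS with 1% Triton X-100.
7. Line up vehicle and fresh images at the fulcrum, where the youngest fibers are anchored apically. Those fibers should have smooth hexagonal bases, with lamellipodia on the more posterior tips.
8. Read spikes and stress fibers among the hexagons as too little active FGF2, and compressed tips with missing lamellipodia as too much. In either case, test 0, 0.5, 1 and 5 ng/mL and adopt the best match.
9. Examine optical sections of treated lenses. Shortened fibers and apically shifted nuclei show that the inhibition worked.

Don't skip the fresh lenses. The evidence for these doses is thin and mainly qualitative, and even 1 ng/mL may trim normal lamellipodia. Longer incubations would need their own validation.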